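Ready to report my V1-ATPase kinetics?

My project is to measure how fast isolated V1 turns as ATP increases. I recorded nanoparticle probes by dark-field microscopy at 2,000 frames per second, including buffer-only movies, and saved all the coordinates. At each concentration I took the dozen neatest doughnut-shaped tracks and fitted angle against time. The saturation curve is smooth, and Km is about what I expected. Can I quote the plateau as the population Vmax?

Best answer: Not yet. If your doughnuts run slower than the other motors by a similar factor throughout, you get the same Km and an equally smooth curve with a lower plateau. Picking by shape can do that. A shortfall around 20% is plausible, though it is not well established across instruments.

Go back to all single-particle tracks without jumps. Don't feed them to your angle script, because jitter through the orbit's middle drops turns. Instead, Fourier transform x + iy and square the magnitude. Label the motor's side F and the opposite side R.

Calculate sum(F − R)/sum(F + R) up to 1,000 Hz, omitting drift below the smaller of 10 Hz and 5% of the usual rotation rate. Keep particles reaching 0.15 overall and 0.2 while turning, provided a Gaussian fitted to F − R during their longest run covers at least 80% of its area. Your buffer movies should yield almost no passes, so get stricter if needed.

Each Gaussian's center is that motor's speed. Rebuild the curve from their means, and compare the doughnuts' spectral speeds with the rest to see what picking cost you.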